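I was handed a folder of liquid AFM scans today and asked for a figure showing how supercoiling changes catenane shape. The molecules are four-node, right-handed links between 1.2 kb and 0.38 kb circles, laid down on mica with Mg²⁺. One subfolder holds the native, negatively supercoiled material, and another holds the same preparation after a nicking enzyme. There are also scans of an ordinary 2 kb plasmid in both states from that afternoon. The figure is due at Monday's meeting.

My instinct is to equate compactness with supercoiling, but that assumes the plectonemes survive landing. Closure only fixes ΔLk = ΔTw + Wr, and this surface can move much of the deficit into twist. I'll start with the plain plasmid. At native supercoiling I'd expect eight or so crossings. If I find only a couple, most have gone.

What would shape the catenanes then? The link itself would. Being right-handed, it pushes the bigger circle toward positive writhe. A nicked circle can oblige by forming a loop with the little circle around it, which piles the crossings together. An underwound circle fights that loop. So, if the control agrees, I predict more clusters after nicking, and I mustn't call the open molecules relaxed.

For the figure, I'll count crossing regions and outgoing branches, then plot the open, taut, bow-tie, clustered and unclassified fractions. Untraceable molecules stay in the denominator, since dropping them would hide the very clusters I'm comparing. Topology gets checked separately on well-spread molecules.

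My caption should call the loop a likely explanation, as it lacks independent confirmation.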